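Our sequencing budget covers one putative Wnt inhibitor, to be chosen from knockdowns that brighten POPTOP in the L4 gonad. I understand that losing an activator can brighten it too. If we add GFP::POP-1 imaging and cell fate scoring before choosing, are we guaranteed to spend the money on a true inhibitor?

No, that approach is workable, but it yields candidates. Brighter GFP::POP-1 nuclei can reflect reduced export or increased expression, and fate evidence from another tissue is indirect. You still need both readouts, because warmed mutants of the activator LIT-1 show double or triple the normal gonadal signal. Not every lab gets the same result, so test those mutants at L4 beside stage-matched wild type given the same shift. Then sequence a knockdown whose localization and fate both suggest increased signaling, and describe the gene as a candidate inhibitor.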